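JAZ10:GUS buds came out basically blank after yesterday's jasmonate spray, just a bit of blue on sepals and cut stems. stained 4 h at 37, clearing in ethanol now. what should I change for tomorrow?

Add an acetone step and vacuum infiltration, then stain overnight. Blue on sepals and cut stems most likely means the substrate only reached exposed tissue, since closed buds are waxy and trap air. Cutting also induces JAZ10, so the stems show that the stain works, but not that the spray did.

Tomorrow, harvest straight into ice-cold 90% acetone, leave for 20 minutes and rinse in staining buffer. Nick or tease open the larger buds. Use 1 to 2 mM X-Gluc in 50 mM sodium phosphate at pH 7, with 10 mM EDTA, 0.1% Triton X-100 and 0.5 mM each of ferricyanide and ferrocyanide. Apply vacuum for three rounds of five minutes, releasing slowly, until the buds sink. Incubate at 37 °C in the dark, taking half out at 4 hours and leaving the rest overnight.

The next possibility is that the jasmonate never got inside the buds, especially if you sprayed JA or JA-Ile, which probably enter closed buds less readily than MeJA. Dip the inflorescences in about 0.5 mM MeJA with 0.05% Tween 20, which wets them better than spraying, and harvest 4 to 6 hours later. If you can, dip a few tonight too, for a longer induction. GUS is stable, so sampling a day after treatment is unlikely to have been the problem. Keep mock plants well away from the vapour.

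To separate the two causes, stain opened and intact buds from both treated and mock plants, plus a leaf wounded two hours earlier as a positive control. If only opened buds stain, substrate access is limiting. If opened buds stay blank while the leaf turns blue, suspect weak induction or poor floral expression in this line. In that case, run qPCR for native JAZ10 in buds an hour after dipping, and try another reporter line if the transcript rises.

Let today's samples finish clearing in 70% ethanol, then dissect a few under the microscope. Chlorophyll hides faint blue, and you may have more signal in the filaments than you think.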